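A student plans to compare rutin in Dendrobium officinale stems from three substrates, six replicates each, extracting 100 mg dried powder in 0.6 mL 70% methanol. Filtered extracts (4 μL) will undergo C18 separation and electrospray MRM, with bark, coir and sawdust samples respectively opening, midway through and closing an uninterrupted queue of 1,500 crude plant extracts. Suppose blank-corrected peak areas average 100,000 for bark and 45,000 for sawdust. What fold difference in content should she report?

She should not report a fold difference in content from this run. The peak areas differ 2.2-fold, but substrate is completely confounded with injection order.

Could sensitivity really drift enough to explain that? Over a few dozen injections, a 55% loss would be surprising. Here, however, bark and sawdust are separated by nearly 1,500 crude extracts, or roughly ten days of running at ten minutes each. Deposits accumulate on the source and ion optics, and column ageing can shift rutin into regions of ion suppression. Losing half the response is quite plausible, and would make the sawdust samples look poorer even if their content were identical. Blank subtraction does not correct sensitivity, and replicates injected together share the same bias. The true difference could be smaller, absent or even reversed.

She should run the eighteen extracts in randomised order in one short batch, with rutin calibration standards, regular pooled quality controls and ideally an isotope-labelled internal standard. She can then compare rutin per gram of dry stem.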